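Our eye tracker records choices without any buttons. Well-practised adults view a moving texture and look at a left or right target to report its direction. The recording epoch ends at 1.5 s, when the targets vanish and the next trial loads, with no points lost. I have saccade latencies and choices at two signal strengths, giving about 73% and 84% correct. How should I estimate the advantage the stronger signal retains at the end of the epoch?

Each saccade is launched when accumulated evidence meets the observer's requirement. Your vanishing targets teach observers how long they have, and that requirement can shrink as time passes, although lateness is free. Expect hardly any missing saccades and little final advantage, with both conditions descending gradually to around 50%. Simply cutting off a fixed-bound model would leave both too high.

Tally trials without a saccade for each observer and strength. Then, with t as latency, fit:

logit(p) = b0 + b1·min(t − a, 0) + b2·max(t − a, 0)

Keep b1 ≥ 0, and search a grid for the a with the least squared error. Evaluate the curves at 1.5 s and report group confidence intervals for both endpoints and their difference. Comparing the slowest bins would mix in earlier, better choices.

Not every lab finds this behaviour, so test it in your recordings. Look for a steep fall, near-chance endpoints and rare omissions together. Also confirm that the latency tail is smooth and that the regression stays above chance on simulated fixed-bound trials.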